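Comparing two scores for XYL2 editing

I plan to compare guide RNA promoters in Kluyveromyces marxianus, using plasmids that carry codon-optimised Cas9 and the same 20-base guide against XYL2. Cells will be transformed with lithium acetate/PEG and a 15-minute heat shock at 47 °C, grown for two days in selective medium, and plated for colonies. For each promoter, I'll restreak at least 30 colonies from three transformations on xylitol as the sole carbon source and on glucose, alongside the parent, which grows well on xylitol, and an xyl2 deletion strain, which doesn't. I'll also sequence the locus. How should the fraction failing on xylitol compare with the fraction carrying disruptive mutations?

The two fractions should match closely. XYL2 encodes xylitol dehydrogenase, and your parent and deletion controls establish that losing it prevents growth on xylitol.

Could transformation or Cas9 expression produce the same failure without cutting XYL2? To inflate the score, it would have to cause a lasting, xylitol-specific defect in a sizeable share of colonies. The heat shock is many generations past by restreaking, and a general burden from Cas9 would also show on glucose. Random or off-target mutations that happen to disable xylitol use should be far too rare to matter among 30 or so colonies, and sequencing would expose them as failures with an intact locus.

The straightforward expectation holds. Colonies that grow on glucose but fail on xylitol should be essentially those carrying frameshifts or other disruptive XYL2 mutations, give or take an occasional mixed colony or ambiguous in-frame change. Both scores should give about the same editing efficiency for each promoter, and the same ranking wherever the differences exceed sampling noise.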